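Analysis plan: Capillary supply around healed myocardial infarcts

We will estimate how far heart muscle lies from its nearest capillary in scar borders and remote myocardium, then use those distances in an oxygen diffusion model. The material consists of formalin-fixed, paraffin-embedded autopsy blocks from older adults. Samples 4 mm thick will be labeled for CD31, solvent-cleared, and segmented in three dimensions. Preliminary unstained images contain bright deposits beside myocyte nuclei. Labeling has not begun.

Copper quenching will precede all antibody incubations. Pigment misclassified as endothelium would shorten the estimated distances. Quenching after labeling, the convention for thin sections, would suppress CD31 fluorescence as well, so missed capillaries could lengthen distances and exaggerate predicted hypoxia. No later quench is scheduled, because pretreatment remains effective for weeks.

Preparation will proceed on a gentle shaker, at ambient temperature unless specified.

1. Samples will be deparaffinized, rehydrated, dehydrated in a tetrahydrofuran (THF) series, held overnight in 2:1 dichloromethane:THF, and rehydrated.
2. Bleaching will use 28% hydrogen peroxide with 4% THF (20 hours, 4°C, dark), followed by two PBS changes of one hour each.
3. Quenching will use 10 mM copper sulfate in 50 mM ammonium acetate (pH 5, three hours, dark). Two hourly PBS changes and an overnight wash will follow.
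4. Only if pilot CD31 staining is faint, samples will receive 10–30% formic acid for three hours and be washed. Heated retrieval buffers are excluded because blocks may disintegrate.
5. Permeabilization, blocking, and labeling will take place at 37°C, with up to four weeks for staining. For even penetration at a final 1:200, antibody will be supplied as four 1:800 portions at half-week intervals.
6. Washed samples will pass through THF dehydration, dichloromethane, and dibenzyl ether.

Because the ordering rests on qualitative observations and reports from other laboratories are inconsistent, a validation stage will come first. Adjacent samples from both regions will be processed with or without copper, alongside no-primary counterparts, and acquired under one imaging configuration. Background and background-subtracted CD31 intensity will be reported separately for surface and center, since a contrast ratio alone could conceal lost labeling.

Segmentation and oxygen modeling will begin only if pigment intensity falls and capillary signal is retained at both depths. Otherwise, preparation will be revised before further blocks are committed.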